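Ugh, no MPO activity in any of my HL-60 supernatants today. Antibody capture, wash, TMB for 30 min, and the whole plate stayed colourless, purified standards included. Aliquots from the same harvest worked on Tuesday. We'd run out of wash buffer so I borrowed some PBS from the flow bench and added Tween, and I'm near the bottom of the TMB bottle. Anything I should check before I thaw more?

Check the borrowed PBS for sodium azide. Flow buffers often contain 0.05 to 0.1%, and azide inhibits MPO strongly enough that the residue after washing could blank the plate. Ask whoever made it, since it doesn't always reach the label. With the standards dead too, this is an assay failure and your supernatants are probably fine.

You can test it in ten minutes without thawing samples. In uncoated wells, mix 10 µL of your top standard with 10 µL of either the borrowed wash buffer or known azide-free PBS, then add 100 µL of your TMB. Run the same pair with another bottle of TMB if you can. If only the wells with borrowed buffer stay colourless, make fresh PBS with 0.05% Tween 20 and rinse any wash bottle, reservoir or washer lines it touched.

If only the other TMB works, replace yours, as its peroxide may have gone off. That's less likely given that it worked on Tuesday, but if it's a two-part substrate, check that the peroxide went in today. If nothing turns blue, add a little diluted HRP conjugate to fresh wells of TMB. Rapid colour clears the substrate and points to the standard or its diluent, so try a fresh one in clean buffer. If everything turns blue, suspect the capture step, and coat a new plate after checking the antibody, dilution and plate type.

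If you still have today's plate and haven't added acid or let it dry, wash it five times with clean buffer and add fresh TMB. Any colour supports the diagnosis, but I wouldn't use the numbers. It may also stay blank, because azide with peroxide can inactivate MPO permanently.

Once a strip of standards works through the whole capture protocol, go ahead and thaw more. Any leftovers from today that stayed cold and never met the borrowed PBS are worth running on that strip.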